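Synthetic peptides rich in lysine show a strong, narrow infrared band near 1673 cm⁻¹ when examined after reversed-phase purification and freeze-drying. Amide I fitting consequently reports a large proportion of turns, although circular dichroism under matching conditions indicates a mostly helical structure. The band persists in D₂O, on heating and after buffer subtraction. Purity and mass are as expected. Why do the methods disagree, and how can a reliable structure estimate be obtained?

The band is almost certainly trifluoroacetate (TFA) from the purification. It remains as the counterion to lysine side chains after freeze-drying, and its antisymmetric carboxylate stretch absorbs near 1673 cm⁻¹, where fitting assigns it to turns. It survives heating and deuteration because it is not a backbone vibration, and survives subtraction because the buffer contains none. Routine HPLC and positive-ion MS miss it, so the helical CD result is the more credible one.

For a quick confirmation, look for companion bands near 1200 and 1147 cm⁻¹, preferably in a dry film because D₂O absorbs around 1210 cm⁻¹. Fluorine NMR gives a quantifiable signal near −75 ppm.

The best remedy is to exchange the counterion:

- Dissolve the peptide at about 1 mg/mL in 5 to 10 mM HCl, leave for a few minutes, and freeze-dry. Three cycles usually suffice. For acid-sensitive peptides, use a chloride-form anion exchange resin. Avoid acetate, which adds its own carboxylate band.
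- Confirm TFA removal, freeze-dry from D₂O, and redissolve in deuterated buffer, checking the pD because residual acid can change helicity.
- Record at about 5 to 10 mg/mL in a 50 µm CaF₂ cell, subtract buffer and water vapor, and use second derivatives to choose the fitted components.
- Repeat CD on the exchanged material, with an accurately measured concentration.

If exchange is impractical, subtract a sodium trifluoroacetate spectrum recorded in the same buffer, scaled to the 1147 cm⁻¹ band. Existing spectra can also be refitted with a narrow TFA component excluded from the amide I area, although the turn content will remain approximate.

When refitting, remember that solvated helices in D₂O can absorb around 1630 to 1645 cm⁻¹ and are easily misassigned as sheet or disorder.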